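To learn how an organic acid affects bacterial growth, microbiologists hold the broth's acidity steady with a buffer. But concentrated phosphate that is harmless alone can make the acid far more inhibitory, possibly by raising ionic strength. The acid gets all the blame.

The general difficulty is that a supporting chemical, supplied in bulk, can change how the other ingredients behave together. Testing it on the bacteria alone reveals nothing of this.

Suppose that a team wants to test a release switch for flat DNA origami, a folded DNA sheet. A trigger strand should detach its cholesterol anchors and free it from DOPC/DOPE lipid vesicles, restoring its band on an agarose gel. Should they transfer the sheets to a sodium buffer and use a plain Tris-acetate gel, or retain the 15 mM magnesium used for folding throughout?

Magnesium is this experiment's phosphate. It keeps the sheets in good shape, but once vesicles arrive it can also tie DNA directly to their surfaces. Sheets that had shed their anchors could stay attached, and a working switch would be judged a failure. Unlike the broth's buffer, magnesium is best replaced altogether, with another salt taking over its protective job.

The sodium route is better, provided that magnesium is absent from the origami, vesicles, gel and running buffer alike. Salting the sample alone is unreliable, because sodium drifts away in the wells. The team should wash the sheets five times into 50 mM HEPES, 500 mM NaCl, pH 7.6, confirm their shape by microscopy, prepare matching vesicles, and run the gel on ice. Reports of this sticking are mixed, so they should first check that sheets made without anchors run freely at the highest lipid dose.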